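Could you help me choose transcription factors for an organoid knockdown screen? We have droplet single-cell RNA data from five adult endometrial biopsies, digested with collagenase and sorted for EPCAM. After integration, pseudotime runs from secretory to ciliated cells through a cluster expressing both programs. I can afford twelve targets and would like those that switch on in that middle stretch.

Establish that the middle stretch contains single cells before ordering anything. Secretory and ciliated neighbors can stay attached through sorting, and pseudotime would place those pairs halfway along your path. Estimated epithelial doublet rates can approach a third, far beyond what loading predicts.

Recluster each biopsy alone, score cell cycle and retain proliferating populations. Then build a synthetic doublet by averaging the mean normalized secretory profile with the ciliated one. Remove the middle cluster as putative doublets only if all four conditions hold:

- It correlates with the synthetic profile at 0.99 or better, and less well with each parent.
- Its UMI and gene counts exceed both parents'.
- No markers set it apart from both.
- It collects DoubletFinder calls at a 20% expected rate, with pN = 0.25 and pK swept per biopsy.

Merge the cleaned biopsies, repeat at 10%, and only then refit pseudotime. These cutoffs are working choices, and real differentiating cells may remain, so keep clusters with their own markers or singlet-level counts. If staining confirms both programs within individual cells, draw your twelve targets from that surviving population.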